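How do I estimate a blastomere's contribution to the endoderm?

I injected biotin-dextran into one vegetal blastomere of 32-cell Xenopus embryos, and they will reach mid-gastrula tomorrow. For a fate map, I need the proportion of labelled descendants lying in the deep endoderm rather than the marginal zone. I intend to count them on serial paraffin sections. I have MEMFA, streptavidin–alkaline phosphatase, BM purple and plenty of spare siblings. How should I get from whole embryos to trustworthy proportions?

Your proportion depends on keeping the yolky centre on the slide. If it falls out, you selectively lose endodermal cells and underestimate their share.

The key step is **overnight clearing in xylene**. Half an hour seems sensible for something so small, given that xylene can make tissue brittle, but yolky early embryos are reported to cut better after much longer. Possibly the yolk retains alcohol, which then keeps wax out.

1. Fix in MEMFA for at least one hour.
2. Leave in 70% ethanol for 24 hours.
3. Dehydrate in absolute ethanol for one hour, then absolute isopropanol for one hour.
4. Clear in pure xylene for 12–16 hours, starting in the evening. Room temperature is a reasonable choice.
5. Infiltrate with paraffin at 65°C for one hour, embed, and cut at 8–10 μm.
6. Take slides through xylene, absolute ethanol and 70% ethanol, two minutes each, and wash in Tris-buffered saline at pH 7.5.
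7. Incubate overnight at room temperature in streptavidin–alkaline phosphatase at 1:5,000. Biotin-dextran remains detectable after this processing.
8. Wash, equilibrate in phosphatase reaction buffer at pH 9.5, and develop in 10% BM purple overnight at 4°C in the dark.
9. For each embryo, divide labelled endodermal cells by all labelled cells, taking care not to count a cell again in adjacent sections.

Run your spare siblings first, checking that the vegetal yolk stays in place and the blastocoel roof is intact. If the centre is soft or missing, suspect incomplete dehydration, clearing or infiltration before you reduce the xylene time.

The evidence is qualitative, and 12–16 hours is a working range with no proven optimum. To tune it, split one batch, change only the clearing time, and compare the fraction of intact sections per embryo. A different tracer would need its own compatibility check.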